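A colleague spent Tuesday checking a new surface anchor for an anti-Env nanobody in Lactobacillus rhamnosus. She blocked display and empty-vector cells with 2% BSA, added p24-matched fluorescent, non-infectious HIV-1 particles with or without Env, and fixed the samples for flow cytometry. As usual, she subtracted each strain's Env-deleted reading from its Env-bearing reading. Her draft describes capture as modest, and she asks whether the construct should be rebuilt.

The construct should not be judged on this calculation. It assumes that removing Env leaves a particle's general stickiness unchanged, yet Env-deleted particles can bind lactobacilli more than Env-bearing particles do. Glycoproteins from the producer cells probably engage bacterial lectins, and albumin offers those lectins no competition. She can look for the problem in her existing files, where a negative corrected value for the empty-vector strain would point to it.

I recommend repeating all four combinations with and without 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) in the PBS/BSA, present throughout a 4–5 hour incubation at 4°C. Env-deleted binding should decline around fivefold, while Env-bearing binding to the display strain should remain steady. The supporting evidence is narrow, so she should confirm both effects and titrate the sugar if necessary.

Her revised draft should list all four readings and subtract empty-vector from display signal for Env-bearing particles, both measured in sugar. Before recloning, she should also stain the display tag, because only a minority of cells may carry the nanobody on their surface.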